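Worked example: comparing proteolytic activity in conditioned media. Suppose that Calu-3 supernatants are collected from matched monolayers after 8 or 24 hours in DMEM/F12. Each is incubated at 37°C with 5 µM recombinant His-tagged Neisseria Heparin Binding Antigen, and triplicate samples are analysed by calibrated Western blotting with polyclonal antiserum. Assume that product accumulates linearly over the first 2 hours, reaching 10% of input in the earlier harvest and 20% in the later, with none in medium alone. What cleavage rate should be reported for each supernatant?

A polyclonal antiserum can stain a fragment less strongly than the intact protein, because the fragment carries fewer epitopes. That would matter if the percentages were raw band ratios, but this blot is calibrated, so they can be used as fractions of input converted. Accumulation is also linear and medium alone gives no product, so the rate is simply product concentration divided by time, with no background to subtract.

For the 8-hour supernatant, 10% of 5 µM is 0.5 µM. Formed over 2 hours, this gives 0.25 µM per hour, or about 4.2 nM per minute.

For the 24-hour supernatant, 20% of 5 µM is 1.0 µM. This gives 0.50 µM per hour, or about 8.3 nM per minute.

The divisor is the 2-hour assay time in both cases, since 8 and 24 hours describe only how long the medium was conditioned. Report 0.25 and 0.50 µM per hour at 37°C and 5 µM substrate, each with the spread of its triplicates. The later harvest has twice the cleavage activity per volume of supernatant.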